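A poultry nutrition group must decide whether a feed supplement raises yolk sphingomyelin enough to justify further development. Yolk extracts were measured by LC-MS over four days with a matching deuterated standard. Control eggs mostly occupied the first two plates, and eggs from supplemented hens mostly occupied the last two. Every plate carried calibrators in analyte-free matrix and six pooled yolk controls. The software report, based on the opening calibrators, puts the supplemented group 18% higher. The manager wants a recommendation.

Question 1. Does the report justify developing the supplement?

It does not yet, because feed group is entangled with injection time. Sphingomyelin's area ratio can shift over days even against its matching labelled standard. An 18% rise in calibration slope could produce the entire apparent benefit.

Question 2. What calculation should come before the decision?

Fit every plate's calibrators independently to R = a + bC, weighting by 1/C, with R as area ratio and C as concentration. Retain curves whose r² exceeds 0.99 and which recover at least six standards within 25%. Recompute each yolk and pooled control as (R − a)/b from the retained curve nearest in time, then estimate the feed effect again. One combined curve would leave any time bias intact.

Question 3. What would make the revised effect credible?

The pooled controls should run level through time, with no steps between curves and a CV within 25%, and the effect's confidence interval should support a worthwhile gain. If those controls still move, reinject both groups in interleaved replicates alongside a new curve before advising the manager.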